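Seeing several enzymes restore a yeast deletion strain to the same growth rate, a hasty reader would call them equally good. But a much-engineered host may be unable to grow faster whatever it receives, possibly because of chromosome rearrangements. Remaking the deletions in a healthy parent lets the differences show.

Similarly, seizures after killing inhibitory neurons in Vgat-FlpO mice look like the result of cell loss. Yet operated carriers can seize anyway, perhaps owing to the insertion, the surgery or a colony mutation. Each readout includes an unrecognized contribution from the strain.

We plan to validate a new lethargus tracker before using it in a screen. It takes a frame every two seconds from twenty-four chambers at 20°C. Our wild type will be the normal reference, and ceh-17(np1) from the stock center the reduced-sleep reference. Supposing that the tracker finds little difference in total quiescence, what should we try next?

This validation trusts an off-the-shelf strain to show the phenotype of its named mutation, although the rest of its genome contributes too. The mice add an effect; these worms, like the yeast, flatten one. The stock carries fln-2(ot611), and this or another background variant brings quiescence near normal. We could reject a sound tracker, or distort its thresholds to force a difference. Remaking the mutation is unnecessary here, since outcrossing exposes the deficit.

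1. Set thresholds with paralyzed worms and awake larvae, and don't tune them to separate genotypes.
2. Genotype fln-2 in both references and in the males for crossing.
3. Backcross to verified wild type, and confirm that the new line has np1 and lacks ot611.
4. Record all three strains together. A working tracker should find less quiescence in the outcrossed line.
5. Plot sleep bout length against preceding motion bout length. It should rise in wild type, with the relationship impaired in both mutant lines.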